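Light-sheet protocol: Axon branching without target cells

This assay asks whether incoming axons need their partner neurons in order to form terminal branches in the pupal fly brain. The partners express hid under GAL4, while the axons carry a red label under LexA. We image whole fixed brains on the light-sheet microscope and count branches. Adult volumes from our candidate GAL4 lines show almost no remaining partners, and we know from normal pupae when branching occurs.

A quick reading of normal branch counts would declare the partners unnecessary, although the axons may have branched while still touching them. Removal by Hid can take days, and around half the membrane signal may survive two days after onset in a line whose adults look empty.

1. Compare lines with different onsets, including one active at least a day and a half before branching. Matching adult results do not imply matching pupal results.
2. Coexpress membrane GFP with hid, and prepare controls without hid. Membranes matter because even remnants may supply contact cues.
3. Fix and counterstain both groups at the beginning, midpoint and end of branching, and as adults. The pupal samples show what the axons could encounter.
4. Keep orientation, region and depth consistent, since the light sheet weakens through tissue. For each brain, compute R = mean GFP / mean neuropil counterstain.
5. Compute loss = 1 − mean R(ablated) / mean R(control) separately at each stage. Using adult controls throughout would confuse removal with developmental changes in expression.
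6. Adopt the line that leaves the least signal during branching while preserving the tissue. This choice matters most. Inspect the layers and the targeting of other inputs, because very early killing can prevent a neuropil from forming.
7. Compare branch counts between lines. A larger defect with earlier removal suggests that persisting partners concealed it. Normal branching supports independence only for the hours when the partners were largely gone.
8. Record the limits. The expected lag comes from sparse evidence in one cell type, so rely on your own time course. Lines may differ in strength as well as onset. Add soma counts or caspase staining if you need to distinguish slow death from slow clearance.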